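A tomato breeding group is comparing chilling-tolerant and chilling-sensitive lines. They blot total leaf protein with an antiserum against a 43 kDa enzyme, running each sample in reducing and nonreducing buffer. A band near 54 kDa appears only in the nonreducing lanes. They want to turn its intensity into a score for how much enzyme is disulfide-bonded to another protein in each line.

Most people would subtract the reduced lane's signal at 54 kDa from the unreduced lane's and call the remainder complex. But each signal includes background, so the remainder equals complex plus the change in background. The plentiful Rubisco large subunit runs here and can give more nonspecific signal when unreduced, so it could supply the entire remainder. Suspect it first, and overlay a total protein stain to check the match. Because this effect is sparsely documented, also blot an unreduced knockout, where the complex term is zero. If the band persists, do not score it.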